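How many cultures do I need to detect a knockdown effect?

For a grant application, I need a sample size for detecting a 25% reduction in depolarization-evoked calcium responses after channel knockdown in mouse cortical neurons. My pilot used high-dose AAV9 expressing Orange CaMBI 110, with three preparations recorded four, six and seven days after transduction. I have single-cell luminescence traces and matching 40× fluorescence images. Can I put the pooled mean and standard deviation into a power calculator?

First establish that those numbers describe working sensor. Excess Orange CaMBI 110 aggregates into fluorescent spots, leaving the cell barely luminescent and its signal unresponsive. Your two later preparations may contain many such cells. They would lower the mean and exaggerate differences between preparations, inflating the sample size you request.

Have someone who has not seen the traces mark spotted cells in all three sets of images. Remove those cells, report the fraction removed, and calculate a mean response for each preparation. If few survive, redo the pilot.

Plan both that repeat and the main experiment for day 4, with staggered transductions as backups, since aggregation may be widespread a day later. This window is only loosely established, so confirm it by inspecting daily from day 3.

Then, for 80% power at a two-sided 5% level, start from n ≈ 16s²/d² independent preparations per group. Here s is the standard deviation of preparation means and d is 25% of the control mean. Three preparations estimate s poorly, so try a range of values.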